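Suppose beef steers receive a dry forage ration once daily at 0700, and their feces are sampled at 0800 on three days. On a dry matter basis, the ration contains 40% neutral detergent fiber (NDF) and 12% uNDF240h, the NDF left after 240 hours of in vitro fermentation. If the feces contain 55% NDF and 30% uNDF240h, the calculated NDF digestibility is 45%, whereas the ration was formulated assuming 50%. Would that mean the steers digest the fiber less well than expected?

The answer depends on what the calculation assumes about the sample.

Let I be daily dry matter intake and F be daily fecal dry matter. An indigestible marker leaves at the rate it enters, so I × diet marker = F × fecal marker. Hence F/I = diet marker / fecal marker.

The undigested fraction of a nutrient is (F/I) × (fecal nutrient / diet nutrient). Substitution gives:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].

Here, that is 100 × [1 − (12/30) × (55/40)] = 45%.

The balance applies to a whole day's feces. For a given diet, the result depends only on the fecal nutrient-to-marker ratio. If that ratio at the sampling hour is k times its whole-day value, the calculated undigested fraction is also multiplied by k. A true digestibility of 50% with a hypothetical k of 1.1 would read as exactly 45%. Averaging more steers or days at that hour reduces random error, but a shared k remains.

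In dairy cows fed a dry total mixed ration each morning, fecal uNDF240h can cycle, with calculated fiber and protein digestibility lowest 0–4 hours after feeding. The cause is uncertain. In steers the same pattern is a risk, so the sampling should cover all hours.

1. Collect from each steer every 2 hours for 72 hours.
2. Pool equal dried weights into 24-hour composites for each steer.
3. Assay the composites and ration, apply the formula, and average within steer.

Composites track the mean of their samples, though agreement with total collection is not established.

If only one daily visit is practical, try 1500, borrowing the provisional 8-hour timing from cows. In four to six steers, compare a 1500 pool with a composite covering every 3-hour slot, staggered over three days. Keep the hour only if digestibility differences are small and mixed in sign.

The 45% does not yet demonstrate poor digestion. Resample around the clock before changing the ration.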